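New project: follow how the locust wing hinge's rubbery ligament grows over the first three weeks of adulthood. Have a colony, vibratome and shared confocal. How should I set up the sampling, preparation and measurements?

I'd section ligaments from animals of known age, measuring both size and daily growth bands. Locust resilin is laid down in layers visible under UV, so each animal carries its own growth record.

1. Collect new adults daily and keep them under constant feeding and a fixed cycle, such as 12 hours light at 35°C and 12 dark at 25°C. Daily cycling helps produce clear bands.
2. Sample days 0, 2, 4, 7, 10, 14 and 21, with six to eight animals each, using one sex or balancing both. Record femur length to adjust for size.
3. Dissect the same forewing hinge in saline, retaining some cuticle as a handle. Fix in 4% formaldehyde for about two hours, avoiding glutaraldehyde.
4. Embed in 5–7% agarose and cut serial 50–80 µm sections in a consistent plane across the layers. Practise on mature spares, and switch to cryosections if the ligament pulls out.
5. Mount in PBS at pH 7.4, since swelling and fluorescence depend on pH and hydration. Try wide-field UV first, because the confocal's 405 nm line excites resilin weakly.
6. Measure thickness, band number and band width blind to age. Estimate volume as summed area times section spacing.

Keep the opposite ligament for dry mass as an independent check, and pilot days 1, 7 and 21 before committing the cohort.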